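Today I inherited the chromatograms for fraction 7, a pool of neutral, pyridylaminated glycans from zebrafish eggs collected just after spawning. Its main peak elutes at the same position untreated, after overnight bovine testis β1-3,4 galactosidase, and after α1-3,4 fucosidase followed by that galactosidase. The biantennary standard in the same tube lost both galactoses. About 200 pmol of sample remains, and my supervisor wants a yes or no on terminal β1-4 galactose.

I can't answer no from these traces. Egg antennae in this fish sometimes carry a second galactose, β1-4 linked to the first, which bovine galactosidase fails to release and which obstructs the fucosidase too. Surviving both treatments actually raises my suspicion. The standard only proves cleavage of galactose from GlcNAc.

I'll spend some sample on LC-MS/MS, looking for an antenna with two hexoses. Then I'll try a β1-4-specific galactosidase, after confirming that it cuts an authentic capped glycan. Until I have linkage evidence, fraction 7 stays "resistant, unresolved."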